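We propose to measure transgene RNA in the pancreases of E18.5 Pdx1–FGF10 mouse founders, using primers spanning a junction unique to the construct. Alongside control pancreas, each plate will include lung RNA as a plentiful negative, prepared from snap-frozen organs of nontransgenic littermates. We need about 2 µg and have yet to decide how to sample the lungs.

Calling an organ negative because it lies outside a promoter's advertised domain would normally concern me, since related tissues can harbor expression that early surveys missed. With this construct, lung is malformed in about half of founders, probably because FGF10 sustains cells that transiently use the promoter. Founder lungs must therefore be sampled lobe by lobe.

However, those cells have to carry the transgene to express it. Your donors are nontransgenic, the standard negative for this assay, and their endogenous Pdx1 activity cannot generate your junction sequence.

Take any convenient piece of lung large enough for the yield, extract it as you do the pancreases, and aliquot it for all plates.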